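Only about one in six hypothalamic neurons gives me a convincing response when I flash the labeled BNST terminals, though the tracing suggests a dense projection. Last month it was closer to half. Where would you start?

I'd start with expression and targeting, since a drop within a month suggests something changed.

- Compare injection sites, virus lot, aliquot handling and expression time with last month's animals. Use a fresh aliquot and allow four to six weeks.
- Measure power under the objective, then try full-field 2 to 5 ms flashes at around 5 to 10 mW/mm².
- Check your internal and holding potential. BNST output is largely GABAergic, so responses vanish near chloride reversal. Use low-chloride cesium internal at 0 mV, without GABA blockers.
- Compare recording locations and slice health, because neighboring nuclei can receive very different input.

The quickest discriminator is patching labeled BNST somata. Weak photocurrents implicate virus or light, while strong ones point to placement or recording conditions. Dense labeling can also include passing fibers.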